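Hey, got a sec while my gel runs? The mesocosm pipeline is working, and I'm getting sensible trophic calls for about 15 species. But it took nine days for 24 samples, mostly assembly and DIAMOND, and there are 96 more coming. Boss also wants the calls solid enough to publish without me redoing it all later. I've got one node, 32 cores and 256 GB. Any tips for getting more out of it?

Yes, skip assembling the next 96. If they're from the same mesocosms, build one reference from the first 24, annotate it once and quantify everything with Salmon. At roughly 10 to 30 minutes per sample, that's a day or two.

Check first that the reference covers them. Map a few of the latest or most different samples, and if mapping rates drop well below your originals (say by ten percentage points), assemble just the unmapped reads and add those contigs. Then requantify all 120 against the final version.

For speed:

- Remove rRNA before any assembly and normalise to about 50x, but always quantify with unnormalised reads.
- Cluster predicted proteins at about 99% identity with MMseqs2 so you aren't searching duplicates. Going much lower risks merging close species.
- Give DIAMOND one big protein query file and try -b 6 -c 1, watching memory. Use a protist database such as MarFERReT or EukProt, plus bacterial decoys, rather than nr.
- Run four Salmon jobs with eight threads each, on local SSD if you have one. Snakemake will let you resume after a crash.

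For publication:

- Freeze software, database and model versions now, and keep the count tables and DIAMOND hits so changing a cutoff is cheap.
- Set a coverage threshold per species and sample, using the classifier's recommended one if it has one, and report anything below it as "no call".
- Show agreement between replicate mesocosms and stability when you subsample reads. Known diatoms and strict heterotrophs make good controls.
- Rebin against a second database with identical settings, which costs one more DIAMOND run. Database gaps look like unexpressed genes and can flip a call, and subsampling won't reveal that. Agreement means less where the databases share source transcriptomes. Report disagreements as unresolved, and check even agreed calls against each bin's photosynthesis and digestion transcripts.
- Back up the headline species with labelled prey uptake or microscopy. If the mesocosms are still running, collect those samples now, since you can't add them later.

Before launching the lot, run the original 24 through the new route and confirm your 15 species get the same calls. If the community has changed too much for one reference, make one MEGAHIT co-assembly per treatment and merge those.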